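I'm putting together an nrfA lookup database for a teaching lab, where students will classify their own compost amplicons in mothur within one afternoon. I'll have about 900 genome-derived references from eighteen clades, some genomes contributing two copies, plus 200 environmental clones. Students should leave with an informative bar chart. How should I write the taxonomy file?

Each of your entries has two identities, its place in the gene tree and its owner's place in taxonomy. When these conflict, labelling by owner alone gives close neighbours different names, and probably prevents a classifier's votes from reaching a consensus.

With nrfA, whose clades can cross phyla, your students could get one huge bar marked unclassified Bacteria and decide that nothing like their sequences is known.

Avoid plain lineages, and attach the gene clade to every rank: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Read the clade from a protein tree, separately for each copy, since two from one genome may differ. Include clones that sit within a clade, and pad their empty ranks. Try a cutoff of 50 on held-out references before the class. Have students cluster with OptiClust at 97%, as greedy methods can cost further resolution, and chart clades with their deepest supported taxa.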